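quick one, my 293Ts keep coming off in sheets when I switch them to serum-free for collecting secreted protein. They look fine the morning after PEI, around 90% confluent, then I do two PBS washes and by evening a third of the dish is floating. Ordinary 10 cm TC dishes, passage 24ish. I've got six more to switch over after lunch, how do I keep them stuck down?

Skip the PBS washes, which are the likeliest culprit: 293Ts grip weakly, and calcium-free PBS loosens them further. Do one dish at a time, aspirating from the edge and running 10 ml of warm medium slowly down the wall. If serum carryover matters, rinse once with warm DMEM.

Collect in Opti-MEM if its insulin and transferrin won't interfere, or keep 0.5 to 1% FBS if your application allows. Then leave them undisturbed, harvest at 24 to 48 hours, and spin out floaters at 500 g for five minutes.

Next time, coat dishes with poly-D-lysine (0.1 mg/ml for 30 minutes, then rinse) and aim for 70 to 80% confluence at the switch, since dense monolayers peel together. Only thaw a younger vial if they still lift.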